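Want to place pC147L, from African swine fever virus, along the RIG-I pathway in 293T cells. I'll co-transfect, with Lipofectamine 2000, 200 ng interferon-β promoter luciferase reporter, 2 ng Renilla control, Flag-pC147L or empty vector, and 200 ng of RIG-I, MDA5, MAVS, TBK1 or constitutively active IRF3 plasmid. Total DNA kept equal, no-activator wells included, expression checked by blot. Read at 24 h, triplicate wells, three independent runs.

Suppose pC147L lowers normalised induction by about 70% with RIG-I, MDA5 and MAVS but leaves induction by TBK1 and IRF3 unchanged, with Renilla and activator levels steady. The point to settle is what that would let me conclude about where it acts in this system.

Let's imagine that our placement turns out wrong, despite steady Renilla and good blots, and ask where we could have been misled.

One candidate is the reporter, since a plasmid in human cells lacks the chromatin setting of the pig interferon-β gene. But all five activators drive the same reporter in the same cells. If pC147L acted on the promoter or luciferase, we would expect the TBK1 and IRF3 signals to fall too. An oddity of the reporter is very unlikely to create a 70% loss confined to the three upstream activators. Species could matter for extending the result to pig macrophages, but our question is about this system.

The other candidate is the strength of the downstream stimulus. Overexpressed TBK1 activates itself, and active IRF3 bypasses phosphorylation, so either might saturate the reporter or outnumber an inhibitor. Our blots would not show that. To erase a 70% effect completely, though, both would have to be well into saturation, while MAVS, itself a very strong activator at this dose, remained readily inhibited. That is possible but not the likeliest reading, and a lower-dose TBK1 and IRF3 series would check it cheaply.

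So we draw RIG-I and MDA5 converging on MAVS, followed by TBK1 and then IRF3, and put the block at MAVS or between MAVS and TBK1 activation. In these 293T cells, pC147L inhibits a step shared by both sensors that excess TBK1 can bypass. That could be MAVS assembly, TRAF recruitment or recruitment of TBK1 to the complex, and steady activator levels argue against simple loss of MAVS protein. The experiment locates the affected step, but does not identify a direct binding partner or exclude an additional effect on the sensors.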